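A neurite assay is meant to report receptor activation by how much cells sprout. Put a dopamine receptor into cells that make dopamine, though, and they sprout before you add anything, probably by stimulating themselves. Your test drug looks unimpressive.

Now picture a human enzyme purified from bacteria. It looks clean on a gel, yet starts sluggishly, because a bacterial inhibitor has clung to it through the purification. Both samples arrive with their own dose. Keep them in mind for this proposal.

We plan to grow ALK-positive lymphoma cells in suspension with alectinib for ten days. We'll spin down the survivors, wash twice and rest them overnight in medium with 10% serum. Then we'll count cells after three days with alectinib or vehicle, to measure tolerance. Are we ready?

Ask where the controls were yesterday. They were being treated, and an effect that survives cleanup masks the effect of another dose. Our washes are the enzyme's purification, and our vehicle cultures are those sprouting cells. The counts could converge, making tolerance look greater than it is.

So, not yet. In lung cancer persisters, a day of alectinib-free medium leaves ALK suppressed. In lymphoma, we must check. Blot phospho-ALK and total ALK on days 0, 1, 3, 7 and 15, plus counting day, alongside parental and continuously dosed cells. Don't just wait a fortnight, because tolerance may disappear. Rechallenge at first recovery, and compare with freshly washed cells.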